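In wild female little brown bats at a cool site, some individuals show low skin temperatures for days or right up to evening departure, which drags down a torpor cutoff based on those readings. Torpor, an energy-saving drop in metabolism and body temperature, is often scored against a "normal" anchor: the animal's most common reading (the mode) or its reading just before departure. When that anchor is cold, cold stretches get scored as normal.

The long cold spells are probably extended torpor, although loose or air-cooled tags could explain some low readings, especially at departure.

A workable alternative anchor, not known to be better, is the 80th percentile:

1. Record skin temperature every 10 minutes, and drop days missing more than 60 minutes.
2. Pool each bat's readings and set its cutoff at their 80th percentile minus 3°C.
3. Score torpor when at least two consecutive readings fall below the cutoff.

This anchor is warm only if more than about a fifth of the readings are warm. In persistently cold bats it also sinks, giving cutoffs in the 20s Celsius and shortening scored torpor.

So before scoring, plot each bat's trace with air temperature, departure times and all three anchors. Look for a warm plateau, above about 32°C in this species.

- If all three anchors lie on that plateau, keep the usual method.
- If only some do, use a warm one and report how durations change with the choice.
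- If none does, check that the tag was attached and discard faulty readings. A torpid bat and a detached tag can both track air temperature, so the plot alone cannot settle this. Then first try anchoring on any warm spells. If there are none, flag those durations as unreliable and see whether your conclusions hold without those bats.

Also report daily minimum skin temperature, which needs no cutoff but shares any tag error. If you score torpor from metabolic rate or an independently calibrated threshold, the anchor problem does not arise.

The problem occurs in some early-season females that are not visibly pregnant and in some that have finished nursing. The percentile rule seems adequate for most other females, but pregnant ones can also stay cold for most of a day, so check every bat. Whether the problem extends to males, warm sites, other seasons, or other small mammals and birds isn't established, so make the same plot there. Wherever a cutoff comes from an animal's own trace, trust an anchor only after you have seen that it lies among warm readings.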